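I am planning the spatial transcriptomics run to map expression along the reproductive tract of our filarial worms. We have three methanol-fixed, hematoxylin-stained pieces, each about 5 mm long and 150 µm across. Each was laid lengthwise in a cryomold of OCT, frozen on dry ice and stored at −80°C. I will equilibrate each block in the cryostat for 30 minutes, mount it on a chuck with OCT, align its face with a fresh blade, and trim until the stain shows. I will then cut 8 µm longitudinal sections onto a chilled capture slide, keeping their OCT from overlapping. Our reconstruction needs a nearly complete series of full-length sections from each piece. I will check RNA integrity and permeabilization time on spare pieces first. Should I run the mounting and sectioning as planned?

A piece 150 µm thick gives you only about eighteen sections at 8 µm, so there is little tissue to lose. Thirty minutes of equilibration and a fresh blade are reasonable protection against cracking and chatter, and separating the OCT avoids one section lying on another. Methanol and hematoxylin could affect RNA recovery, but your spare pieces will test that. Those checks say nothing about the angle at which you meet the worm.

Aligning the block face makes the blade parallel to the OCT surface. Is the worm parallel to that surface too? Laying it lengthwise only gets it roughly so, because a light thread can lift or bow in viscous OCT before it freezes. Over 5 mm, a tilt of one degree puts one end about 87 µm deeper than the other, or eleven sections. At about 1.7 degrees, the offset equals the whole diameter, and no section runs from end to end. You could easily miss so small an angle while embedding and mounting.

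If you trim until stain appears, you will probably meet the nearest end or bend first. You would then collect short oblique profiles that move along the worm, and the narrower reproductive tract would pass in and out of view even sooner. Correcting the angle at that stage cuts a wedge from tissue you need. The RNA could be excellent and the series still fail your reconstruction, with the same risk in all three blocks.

What could put the whole worm in the cutting plane? Angling the chuck would mean judging a few tenths of a degree through cloudy OCT, and no angle straightens a bow. A surface that the blade has just cut, however, is already parallel to every later cut. A worm resting on it along its whole length would be parallel too.

I would therefore change the mounting step. Freeze plain OCT on the chuck and section it to a complete flat bed, then lock the head angle and mark the chuck's rotation. Recover each piece cold, following the stain and removing the old OCT so that no lump props up one end. Lay it on the bed, let it soften only enough to settle, cover it with chilled OCT and freeze it at once. Reseat the chuck at its mark, let it equilibrate, and collect at 8 µm from the first trace of tissue.

The extra handling could cost some RNA, so take your spares through this procedure before testing their integrity. Commit the three real pieces once a spare gives good RNA and shows both ends within a few sections of each other.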